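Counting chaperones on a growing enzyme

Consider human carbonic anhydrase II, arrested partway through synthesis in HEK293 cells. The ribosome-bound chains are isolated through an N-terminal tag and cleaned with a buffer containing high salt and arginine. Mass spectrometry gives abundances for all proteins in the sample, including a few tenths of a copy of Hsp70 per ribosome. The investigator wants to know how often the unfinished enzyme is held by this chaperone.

The figure looks like an underestimate, yet it may be entirely background. Harsh washing can strip away the 40S subunit, and Hsp70 may then bind newly flexible interface proteins such as eL24.

First compare small-subunit with large-subunit abundance to detect stripping. Next measure Hsp70 at several chain lengths. Most importantly, locate it by crosslinking mass spectrometry, verifying that the enzyme itself forms detectable links. Changing occupancy with enzyme contacts supports engagement. Unchanging occupancy with only ribosomal contacts suggests background, although it cannot exclude binding in cells. This explanation rests on narrow evidence, which a gently washed preparation helps to test.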